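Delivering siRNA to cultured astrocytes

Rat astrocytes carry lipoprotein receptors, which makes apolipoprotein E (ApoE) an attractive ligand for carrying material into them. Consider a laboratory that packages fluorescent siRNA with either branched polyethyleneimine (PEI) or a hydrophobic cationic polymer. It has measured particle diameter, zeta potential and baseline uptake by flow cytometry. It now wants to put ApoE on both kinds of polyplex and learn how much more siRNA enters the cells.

Add ApoE directly to the formed polyplexes, starting at 12.5 µg/mL for one hour at room temperature. Omit the polysorbate 80 precoat that anchors ApoE on solid nanoparticles. On polyplexes it can abolish uptake, even though size and charge look normal and more ApoE binds. Judge each formulation against uncoated polyplexes by knockdown and by flow cytometry after trypan blue quenching. Expect a slight uptake gain with PEI and a larger one with the hydrophobic polymer. The evidence is narrow, so titrate ApoE and confirm the benefit in astrocytes.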